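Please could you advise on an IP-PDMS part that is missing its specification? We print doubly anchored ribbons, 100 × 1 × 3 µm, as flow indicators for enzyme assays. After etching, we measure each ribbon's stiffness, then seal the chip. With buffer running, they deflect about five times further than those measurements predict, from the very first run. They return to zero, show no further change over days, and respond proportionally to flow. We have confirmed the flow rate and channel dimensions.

The likeliest cause, assuming you measure stiffness dry, is immersion itself. Slender, doubly anchored IP-PDMS ribbons can be several times less stiff in liquid, then change little over days, as yours do. The mechanism is uncertain, but shrinkage may leave them taut, with slight swelling releasing part of that tension.

I would check in this order:

1. Measure an unsealed ribbon dry, submerged in buffer, and dried again, using small deflections in the flow direction. A roughly fivefold drop in buffer confirms that immersion is responsible, and the specification should use the wet value.
2. If immersion changes nothing, review the prediction. A 1 × 3 µm section is nine times stiffer in pure bending one way than the other, so probing vertically can mislead. The drag model also needs distributed loading, local velocity and wall effects.
3. Measure a spare before and after your sealing treatment. If heat or plasma changes it, try clamping or room temperature adhesive.

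Your existing chips should be usable, since they are linear, stable and return to zero. Calibrate deflection against known flows in the actual assay buffer at working temperature, including any surfactant or DMSO. Don't replace or rescale this with a beam model that omits built-in tension, which can underestimate even the wet stiffness severalfold.

If the original specification is fixed, print a series of shorter or thicker ribbons and select on wet performance. Lengths of 50 to 80 µm are a sensible starting range.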